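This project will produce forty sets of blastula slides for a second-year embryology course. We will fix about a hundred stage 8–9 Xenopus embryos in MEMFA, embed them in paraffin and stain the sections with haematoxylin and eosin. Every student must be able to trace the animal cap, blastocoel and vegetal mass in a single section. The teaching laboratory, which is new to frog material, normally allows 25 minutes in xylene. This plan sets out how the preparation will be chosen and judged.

We will clear the blastulae in pure xylene for 12–16 hours, subject to an initial comparison with the laboratory's 25 minutes. Short clearing is meant to prevent brittleness but may be insufficient for yolk-rich early Xenopus embryos. We expect better sections from the longer time, on the strength of practical experience alone.

All pilot embryos will share at least one hour of fixation, 24 hours in 70% ethanol, and successive one-hour baths of absolute ethanol and absolute isopropanol. Several will then be allocated at random to each clearing time at room temperature. Both groups will receive one hour of paraffin at 65°C and be sectioned at 10 μm by one operator.

The outcome will be intact sections per embryo, counted by an assessor who does not know the allocation.

Poor sections in both groups will prompt examination of dehydration and infiltration. An inferior overnight result will lead us to shorten clearing, and a tie will be settled by the timetable. If overnight clearing is superior and staining is satisfactory, we will use it for all forty sets.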